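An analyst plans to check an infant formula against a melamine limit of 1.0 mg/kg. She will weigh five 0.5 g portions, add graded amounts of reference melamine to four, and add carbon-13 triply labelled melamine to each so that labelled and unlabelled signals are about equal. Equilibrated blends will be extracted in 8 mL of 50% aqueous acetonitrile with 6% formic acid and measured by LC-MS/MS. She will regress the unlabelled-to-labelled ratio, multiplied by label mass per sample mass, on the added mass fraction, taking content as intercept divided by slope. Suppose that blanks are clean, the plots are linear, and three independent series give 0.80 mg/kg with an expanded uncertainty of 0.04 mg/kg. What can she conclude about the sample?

Let's follow a melamine molecule from the powder to the detector. It is one of about 0.4 micrograms' worth in the portion, and it may start out associated with protein or hydrogen-bonded to cyanuric acid. If it stayed trapped while the label and added standard dissolved freely, we would read low. But the blends are equilibrated, and 6% formic acid protonates melamine and breaks up those associations. At roughly 50 ng/mL it is very dilute, and it is stable through ordinary extraction and autosampler waits. To hide a true 1.0 mg/kg, a fifth of the native melamine would have to escape mixing with the label, which is implausible here.

Next our molecule leaves the column and competes for charge with formula components. Its signal may be strongly suppressed, so could that distort the ratios between blends? Its carbon-13 twin elutes at essentially the same moment and suffers the same suppression. Each blend also has a ratio near one, so any ratio-dependent response is nearly the same throughout. A common response factor multiplies both intercept and slope and cancels when we divide. We would need a residual bias of about 20% to change the decision, whereas small mismatches should leave a few percent at most.

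We also add more label to the more heavily spiked blends, which might seem to flatten the line. Multiplying by label mass per sample mass undoes exactly that, leaving a quantity proportional to native plus added melamine. Intercept divided by slope therefore gives the native content, and the clean blanks argue against an outside contribution.

She can conclude that the sample contains 0.80 ± 0.04 mg/kg melamine and complies with the 1.0 mg/kg limit. Even the upper end of the interval, 0.84 mg/kg, is comfortably below it.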